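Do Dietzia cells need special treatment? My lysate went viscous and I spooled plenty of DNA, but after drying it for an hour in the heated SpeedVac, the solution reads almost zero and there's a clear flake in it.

That clear flake is almost certainly your DNA, overdried and not yet dissolved. Dietzia can be hard to lyse, but a viscous lysate and a good spool show that yours opened well. An hour of heated vacuum leaves genomic DNA as a glassy film that rehydrates very slowly, so the liquid reads almost zero.

Keep the tube. Cover the flake with 100 to 200 µl TE or 10 mM Tris at pH 8, or more for a large spool, and warm it at 50 to 55°C for an hour or two, flicking occasionally. Then leave it overnight at room temperature. It may need another few days at 4°C. Avoid vortexing, and use wide-bore tips if you want long fragments.

The flake should swell and disappear as the solution thickens. Measure from the top and bottom of the tube, preferably by Qubit, and trust the result once the readings agree. If a remnant persists, spin it down and measure the supernatant. If that still has little DNA, digest the flake with proteinase K and clean it up again, as trapped protein can hinder dissolving, or repeat the prep.

Next time, rinse the spool in 70% ethanol, air dry it for five to ten minutes, and add buffer while it is still slightly moist.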